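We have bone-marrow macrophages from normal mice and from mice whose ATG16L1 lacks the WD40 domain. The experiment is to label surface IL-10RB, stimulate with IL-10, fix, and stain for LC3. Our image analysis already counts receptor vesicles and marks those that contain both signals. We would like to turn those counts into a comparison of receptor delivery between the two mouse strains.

Begin with what a fixed image records. If vesicles enter an LC3-positive state at rate r and remain there for time t, the number visible is roughly r × t. We care about r, but for IL-10RB, t is probably tiny. Even very different rates then give counts near background.

The remedy is to lengthen t with bafilomycin A1, which slows trafficking and degradation. This works only if arrival survives the drug. Bafilomycin does block V-ATPase-driven LC3 lipidation, which needs the WD40 domain, but needing that domain does not imply drug sensitivity. WD40-dependent IL-10RB overlap becomes visible under treatment.

Pretreat both strains' cells with 75–100 nM for one to two hours in complete medium. Label on ice with drug present, then add warm drug-containing medium with 50 ng/ml IL-10 for 30 minutes. Fix in methanol at −20°C for five minutes and stain.

For each cell, divide double-positive vesicles by all receptor vesicles. Report the total too, since WD40 loss lowers it. Support comes from engineered cells, so pilot the timing in your macrophages.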